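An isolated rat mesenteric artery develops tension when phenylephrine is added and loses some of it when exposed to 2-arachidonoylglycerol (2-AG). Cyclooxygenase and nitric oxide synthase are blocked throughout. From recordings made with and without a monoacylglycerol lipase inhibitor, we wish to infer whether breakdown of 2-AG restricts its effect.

Let B be baseline tension, C contracted tension and T current tension. Percentage relaxation is R = 100 × (C − T)/(C − B).

As a simple approximation, write C − T = A + D, where A is tension removed by 2-AG and D is tension removed directly by the inhibitor. Then R = 100 × (A + D)/(C − B).

Only an increase in A answers our question, yet D also raises R. Tone lost beforehand shrinks the denominator instead. We therefore need negligible direct relaxation, which the customary 1–10 µM cannot assure.

Covalent inhibition grows with both concentration and time, so time can substitute for concentration. This leads to 40 minutes with 300 nM JZL184 or 30 nM MAFP, enough for potentiation though not necessarily complete inhibition.

Those ceilings are empirical and weakly documented. Estimate D by following contracted segments with inhibitor alone against vehicle for one complete curve's duration, and reduce the concentration until they match. Only then measure R across 1 nM to 10 µM 2-AG, comparing areas or, when curves plateau, pEC50 values.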